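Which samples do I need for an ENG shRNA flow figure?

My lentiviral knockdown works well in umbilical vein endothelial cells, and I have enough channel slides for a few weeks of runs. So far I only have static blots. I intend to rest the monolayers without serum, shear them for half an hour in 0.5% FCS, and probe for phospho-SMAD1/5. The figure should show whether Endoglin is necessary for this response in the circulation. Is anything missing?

Build the figure around cells kept in complete medium with 20% FCS, never starved, and harvested after both 30 minutes and 24 hours. Give each shRNA and its control static, 1 and 30 dyn/cm² slides, increasing flow gradually for long high-shear runs.

The reason is ligand supply. Multiplying 0.005 by the roughly 0.5–15 ng/mL BMP9 in undiluted serum gives just 2.5–75 pg/mL, and ALK1 needs around 50 pg/mL for half-maximal activity. Endoglin helps capture ligand, so your medium favors a dependence that blood may never impose.

With 20% serum, the early defect should disappear, and by a day the depleted cells should have more phospho-SMAD1/5 than matched controls. To test whether that surplus needs BMP9/10, pretreat the medium with 50 ng/mL ALK1-Fc for 30 minutes.

Keep a starved 0.2% serum panel, with and without added BMP9, to show what scarcity does. Write "necessary" only if the rich-medium response also fails. The pattern has modest support in culture and remains unverified in vessels.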